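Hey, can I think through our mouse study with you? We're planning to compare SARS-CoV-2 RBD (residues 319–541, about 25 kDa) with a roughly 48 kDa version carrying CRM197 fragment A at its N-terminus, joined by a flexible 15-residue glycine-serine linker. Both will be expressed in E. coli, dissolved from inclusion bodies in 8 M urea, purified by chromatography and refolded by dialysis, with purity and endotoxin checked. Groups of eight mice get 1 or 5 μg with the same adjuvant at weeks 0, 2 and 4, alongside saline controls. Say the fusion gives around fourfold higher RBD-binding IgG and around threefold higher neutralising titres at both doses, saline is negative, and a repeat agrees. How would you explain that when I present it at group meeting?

The natural explanation starts with T-cell help. RBD is a small antigen with a limited supply of helper epitopes. A B cell that recognises RBD takes up the whole fusion and presents peptides from both parts, so it can also receive help from T cells specific for CRM197 fragment A. That supports stronger germinal centre responses and more RBD-specific IgG.

One concern is that a partner almost as large as RBD could distort its fold or cover the receptor-binding surface. To matter, this would have to remove a substantial share of the neutralising epitopes, giving more binding antibody with little gain in neutralisation. Here the two rise nearly together, and fourfold versus threefold is well within ordinary titration uncertainty. The design also makes obstruction unlikely, since the linker is flexible and RBD's N-terminus lies away from the receptor-binding motif.

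A second possibility is that the proteins refold differently, with the fusion containing more correctly folded RBD or more immunogenic aggregates. RBD needs several disulfides, and purity does not establish folding. However, at equal mass the fusion supplies only about half as many RBD molecules, and its advantage persists across a fivefold dose range and a repeat. A modest difference in usable antigen would struggle to explain that. Size-exclusion profiles and ACE2 binding would help assess any contribution, which bears on the mechanism without undoing the result.

For group meeting, the conclusion is that fusion to CRM197 fragment A makes RBD more immunogenic, giving about fourfold more binding IgG and threefold higher neutralising titres despite roughly half the molar dose. The likeliest reason is linked T-cell help from the carrier, with the important neutralising epitopes preserved. That mechanism is an inference, and a later comparison with an unlinked mixture of RBD and fragment A would test whether linkage is required.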